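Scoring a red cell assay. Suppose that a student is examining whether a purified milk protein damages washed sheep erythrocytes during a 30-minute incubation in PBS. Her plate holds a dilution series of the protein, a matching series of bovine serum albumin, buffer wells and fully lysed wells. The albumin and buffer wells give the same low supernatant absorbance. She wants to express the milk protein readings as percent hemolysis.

The conventional calculation applies: percent hemolysis equals 100 × (A_sample − A_buffer) / (A_lysed − A_buffer), where A denotes absorbance.

This formula understates activity when washed cells break down more in bare buffer than in the presence of a harmless protein. A sample can then mask its own damage by lowering the background, and matched albumin must define zero instead. The error is roughly the gap between the buffer and albumin readings, relative to complete lysis. On this plate there is no gap, so the student keeps her buffer baseline and plots the results against concentration.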